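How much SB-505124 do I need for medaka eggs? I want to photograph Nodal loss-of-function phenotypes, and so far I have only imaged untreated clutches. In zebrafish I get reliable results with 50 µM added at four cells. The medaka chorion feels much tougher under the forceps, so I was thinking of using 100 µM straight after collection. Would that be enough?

Change the timing first, because medaka dosed before the blastula stage have been reported to disintegrate. Keep the eggs drug-free at 28 °C, chorions on, until you see blastulae (stages 10–11, about 6–8 hours after fertilization). Before gastrulation, add just 7.5 µM (0.75 µL of 10 mM stock per mL) and leave it in. From late segmentation, look for absent somites, severe central nervous system defects and often cyclopia. The evidence covers only one strain, so try a clutch alongside solvent controls, scoring survival separately from defects.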